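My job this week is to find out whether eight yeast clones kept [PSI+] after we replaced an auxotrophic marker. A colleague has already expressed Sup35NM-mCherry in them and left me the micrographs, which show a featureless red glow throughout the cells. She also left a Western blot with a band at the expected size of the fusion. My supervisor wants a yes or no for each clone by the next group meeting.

Before writing eight noes, I have to ask what a clone that kept the prion would look like. With Sup35NM-mCherry, it would most likely look just like these. The suspected reason is that breakdown products stay soluble and continue to shine. A full-length band on a blot cannot tell me which molecules supply the light, so I have no answer yet.

I need new images with Sup35NM-GFP. Alongside the clones, I will transform our confirmed [PSI+] parent and a [psi-][pin-] stock, then give every culture 50 µM copper sulfate. The parent sets the timing: I want the briefest induction that makes its foci clear. If they never appear, I must fix the assay before interpreting any featureless clone.

Next I will see where each clone's share of cells with foci lies relative to the two controls. I will log rings and rods elsewhere, since those can arise anew in [psi-][PIN+] cells. A semi-denaturing agarose gel for SDS-resistant Sup35 will provide independent evidence. Anything not retested by the meeting goes on the slide as undetermined.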